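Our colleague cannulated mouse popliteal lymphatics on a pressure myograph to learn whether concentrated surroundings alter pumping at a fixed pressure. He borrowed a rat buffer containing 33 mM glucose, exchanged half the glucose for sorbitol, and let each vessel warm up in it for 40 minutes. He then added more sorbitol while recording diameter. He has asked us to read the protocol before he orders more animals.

The first thing to revisit is the borrowed glucose level. In mouse popliteal vessels, glucose in the low twenties of millimolar can nearly halve frequency and almost stop contractions at low pressure, whereas 10–15 mM appears tolerable.

Sorbitol also needs replacing. In rat diaphragm, exchanging glucose for it costs a fifth to a half of the frequency with no osmotic change. That is not established in mice, but his design cannot separate sorbitol dose from osmolarity. We recommend this sequence.

1. Compare frequency at the intended glucose concentration and about 5 mM. Choose non-suppressive levels for every solution, including the warm-up bath.
2. Prepare one base with fixed salts and glucose. Add mannitol in mM roughly equal to target osmolarity minus measured base osmolarity, and confirm with an osmometer. Do not create the steps with NaCl, which introduces ionic effects.
3. Validate at constant osmolarity and 37°C. Record 5 minutes in glucose-only solution, then 20 minutes in the mannitol control, alongside vessels left in glucose-only solution. The period of agreement is the usable window.
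4. Fit all mannitol exposure inside that window. It lasts only about 20 minutes in rat diaphragm, so a 40-minute warm-up could exhaust it before recording begins. Equilibrate in glucose-only solution, take a 5-minute baseline in the mannitol control, and apply one test solution per vessel.
5. Count contractions every minute and compare them with both baseline and time-matched mannitol controls. Report peak and late values separately, because responses can reverse.

He should not assume that these vessels will slow as rat diaphragm vessels do. Added mannitol may leave mouse popliteal frequency undiminished, for unknown reasons. High mannitol doses are not proven fully inert either, so larger doses or longer exposures need fresh validation.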